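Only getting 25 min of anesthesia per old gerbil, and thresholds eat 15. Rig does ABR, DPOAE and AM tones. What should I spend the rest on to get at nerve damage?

Spend it mainly on envelope following responses to your AM tones, which reflect synchronized nerve activity and are quick to collect. I'd run this order, so an early wakeup costs you least:

1. Give five minutes to AM tones with 4 and 8 kHz carriers at 70 and 80 dB SPL, fully modulated near 1 kHz, for about a minute each. Fast modulation favors peripheral generators and resists anesthesia. Use a rectangular envelope with a 25% duty cycle if you can load one, as it gives larger responses. Otherwise, use sinusoidal.
2. Use three minutes for ABR wave 1 at the same frequencies, at 80 and 90 dB SPL with about 500 averages. Skip this if your threshold series already includes clean traces there.
3. Keep two minutes for repeating the first condition and recording with the sound tube blocked, to check for electrical artifact.

Old gerbils often have strial degeneration, which lowers the endocochlear potential and shrinks these responses even without nerve loss. Include thresholds and DPOAEs as covariates, compare with young animals, and confirm with synapse counts where possible.

You can probably also recover five minutes from thresholds by testing only three frequencies and using 10 dB steps until you're close. Hold body temperature at 37 to 38 °C, since these final recordings are the most exposed to cooling.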